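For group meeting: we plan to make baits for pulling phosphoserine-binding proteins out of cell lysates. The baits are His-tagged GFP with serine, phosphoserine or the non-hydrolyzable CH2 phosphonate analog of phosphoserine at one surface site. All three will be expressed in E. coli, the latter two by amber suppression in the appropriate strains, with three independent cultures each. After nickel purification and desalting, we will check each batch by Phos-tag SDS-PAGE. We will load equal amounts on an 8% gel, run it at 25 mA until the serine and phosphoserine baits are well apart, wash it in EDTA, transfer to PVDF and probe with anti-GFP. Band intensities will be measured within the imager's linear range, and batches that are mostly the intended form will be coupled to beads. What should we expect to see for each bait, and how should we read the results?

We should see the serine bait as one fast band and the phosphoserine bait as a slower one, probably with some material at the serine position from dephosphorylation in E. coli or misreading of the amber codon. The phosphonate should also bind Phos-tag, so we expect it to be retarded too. Our stopping rule, however, watches only serine and phosphoserine. What happens to the third band during that time? No general principle predicts this, but it has been found experimentally that the phosphonate can lag far behind both, and that long runs tend to spread it into a smear. Measuring that smear would risk undercounting the analog and discarding usable bait. This has been seen with few proteins, so we should confirm the order by loading our three baits side by side.

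We will judge phosphonate batches on a short gel, starting with 100–120 minutes at 25 mA and shortening the run if the band is broad. With the whole resolving gel blotted, we expect one high analog band and a lower band in which serine and phosphoserine have not yet parted. The high band's share of their combined intensity estimates incorporation. A separate, longer gel will give the shifted fraction for phosphoserine batches, and we will couple those preparations that are mostly the intended form.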